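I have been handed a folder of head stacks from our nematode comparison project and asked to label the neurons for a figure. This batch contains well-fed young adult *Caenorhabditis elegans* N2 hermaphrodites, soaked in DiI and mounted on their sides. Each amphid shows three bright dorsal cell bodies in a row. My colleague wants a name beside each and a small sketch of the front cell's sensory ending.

The usual approach is to read ASK, ADL and ASI off the standard diagram, and its flaw is that it assumes the same neurons take up dye in the specimen as in the reference. That can fail across species or stages. In *Pristionchus pacificus*, the putative ADF fills while ASI does not, so a very similar row is most likely ADF, ASK, ADL. With those animals I would have to locate ADL by its axon before naming its neighbors, and I would expect the front cell to carry two cilia on a swollen base.

These worms are adult N2, though, which is exactly what the standard diagram describes. I am carrying no names between species or stages, so the diagram applies and no remapping is needed.

I will orient each stack using the nose and pharynx, separate the left and right sides, and label the row ASK, ADL, ASI from front to back. The sketch will show ASK with a single cilium in the amphid channel.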